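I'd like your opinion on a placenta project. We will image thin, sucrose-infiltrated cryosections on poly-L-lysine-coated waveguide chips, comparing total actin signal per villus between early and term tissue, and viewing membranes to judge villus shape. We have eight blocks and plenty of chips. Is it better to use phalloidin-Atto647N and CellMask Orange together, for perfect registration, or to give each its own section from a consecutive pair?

Perfect registration comes at the price of exposing the label you measure to another dye. Two stains can jointly put signal where there is no target, and if it lands on the support, TIRF weights it heavily, since the light reaches only about 150 nm.

A sum over each villus would take in any deposits within its outline. Your totals would err upwards, and you might read uneven deposition as a change during pregnancy. Meanwhile, registration gains you little, as villus shape carries over between consecutive thin sections.

With your particular pair, the problem is real. Phalloidin and CellMask leave dense bright spots on the waveguide, while phalloidin without the membrane dye doesn't. The reason is unknown, but it isn't simply sticky Atto647N, because phalloidin-Atto565 shows them too.

So take your second option, with each section on its own chip. Wash out the sucrose thoroughly, then stain for 15 minutes in PBS with either phalloidin at about 1:100 or CellMask at 1:2,000. Wash twice, and add Sytox Green at 1:500 for 10 minutes to both, so that you can match villi by their nuclei. Before summing actin, check that the nearby bare waveguide has no spots. On the membrane chip, expect a haze of surface-bound dye, and bleach it through the waveguide until it falls no further before you record.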